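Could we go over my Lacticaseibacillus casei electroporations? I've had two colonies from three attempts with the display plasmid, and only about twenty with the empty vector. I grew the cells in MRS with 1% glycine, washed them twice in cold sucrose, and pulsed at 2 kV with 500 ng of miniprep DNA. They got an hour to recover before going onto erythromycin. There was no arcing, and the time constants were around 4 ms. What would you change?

Twenty empty-vector colonies means overall efficiency is poor, so fix that first.

- Harvest at OD600 0.4 to 0.6, wash four times in ice-cold 0.5 M sucrose with 10% glycerol, and concentrate 100-fold.
- Recover for three hours at 37°C in MRS with 0.5 M sucrose, 20 mM MgCl2 and 2 mM CaCl2. One hour is short, and this is my first bet.
- Plate everything on 2.5 to 5 µg/ml erythromycin and incubate anaerobically for three to four days.
- Your pulse is reasonable for a 2 mm cuvette, but compare 1.5 and 2.5 kV.

If counts stay low, suspect restriction and try DNA from dam/dcm-negative E. coli. If only the display plasmid lags, suspect toxicity and use an inducible promoter. Meanwhile, PCR-check those two colonies, as one correct clone is enough.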